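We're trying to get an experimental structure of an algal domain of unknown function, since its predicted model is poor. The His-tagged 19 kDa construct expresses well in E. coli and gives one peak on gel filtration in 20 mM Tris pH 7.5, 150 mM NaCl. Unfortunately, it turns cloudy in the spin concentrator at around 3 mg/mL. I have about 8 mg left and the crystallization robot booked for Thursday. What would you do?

I'd stop concentrating and screen buffers, since low salt or a pH near the pI is the likeliest problem.

1. Spend 1 mg testing pH 6 to 8.5 (at least one unit from the pI), 300 to 500 mM NaCl, 5% glycerol, and 50 mM each of arginine and glutamate. Include 1 mM TCEP if there are cysteines, and try 1 mM EDTA for leached nickel. Shortlist by thermal shift, then test-concentrate aliquots.
2. Exchange into the winner and concentrate in five-minute spins, mixing between them, because protein piles up at the membrane.
3. On Thursday, spin hard and set drops at whatever stays clear. Even 2 mg/mL can crystallize, so try 1:1 and 2:1 protein to reservoir.

If that fails, cleave the tag, trim floppy ends or consider NMR.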